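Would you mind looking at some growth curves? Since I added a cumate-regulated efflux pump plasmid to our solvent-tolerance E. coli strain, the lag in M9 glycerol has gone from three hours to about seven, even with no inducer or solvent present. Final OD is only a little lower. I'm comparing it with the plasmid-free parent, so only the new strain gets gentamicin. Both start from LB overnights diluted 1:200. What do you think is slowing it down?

I'd suspect the gentamicin first, since only one strain gets it and it can slow even resistant cells adapting from LB to glycerol. Leaky pump expression comes next, then general plasmid burden.

Run the parent, an empty-vector strain and the pump strain without gentamicin, plus both plasmid strains with it.

1. If dropping gentamicin removes the delay, use about 5 to 10 µg/mL, or omit it during short assays and check plasmid retention.
2. If only the pump strain lags without it, weaken the pump's ribosome binding site or increase CymR. If your repressor is the evolved CymR^AM, its S110G and A171V substitutions can add leak, so try reverting both and recheck the lag.
3. If both plasmid strains lag without it, try a lower-copy backbone.

Preculture everything in M9 glycerol and match starting ODs, which should shorten the lag. For tolerance experiments, use the empty-vector strain as your control.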